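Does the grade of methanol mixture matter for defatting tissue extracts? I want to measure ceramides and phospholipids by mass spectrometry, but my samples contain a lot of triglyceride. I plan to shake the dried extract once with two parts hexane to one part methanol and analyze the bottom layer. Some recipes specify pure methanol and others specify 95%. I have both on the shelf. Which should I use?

Make up methanol with 2% water by volume, measured accurately. Pure methanol carries over noticeable fat, but ceramides are very sensitive to added water. Against pure methanol, expect roughly a quarter less ceramide signal at 2% and under half the signal at 5%, with no clear dependence on chain length. At 2%, most triglycerides and cholesteryl esters already go into hexane, while phospholipids and hexosylceramides stay below. These estimates are not established for every tissue, so test your pooled extract at 0%, 2% and 5%, analyze both layers, and use the least water that works.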